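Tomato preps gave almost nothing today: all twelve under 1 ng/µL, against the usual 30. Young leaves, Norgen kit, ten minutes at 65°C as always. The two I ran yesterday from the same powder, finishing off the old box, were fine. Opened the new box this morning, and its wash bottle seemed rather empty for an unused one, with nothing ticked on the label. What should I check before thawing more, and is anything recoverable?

Most likely the new wash concentrate never had its ethanol added, so the DNA washed off the columns. Yesterday's good preps largely clear the powder.

1. Compare the bottle's contents with the concentrate volume on the label, allowing for what you used, and ask whether anyone added ethanol.

2. If it's missing, make up an unopened bottle with 96 to 100% ethanol, or measure what remains and scale down. The amount to add is the label's ethanol volume multiplied by the fraction of concentrate left. Tick and date it.

3. Run one prep on expendable leaf before thawing anything valuable. If that fails, check the ethanol used for binding and look for precipitate in the lysis buffer. If both are fine, send Norgen the lot number and request a replacement.

Recovery depends on whether you kept the wash flow-through, especially the first. If it's still separate for each sample, add 0.1 volume of 3 M sodium acetate, glycogen and 2 to 2.5 volumes of ethanol. Chill for 30 minutes, spin at full speed for 20, rinse twice with 70% ethanol and resuspend in 30 µL.

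The columns probably hold very little, so if the washes are gone, re-extract from the powder. Keep today's eluates, which may still work for routine PCR.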